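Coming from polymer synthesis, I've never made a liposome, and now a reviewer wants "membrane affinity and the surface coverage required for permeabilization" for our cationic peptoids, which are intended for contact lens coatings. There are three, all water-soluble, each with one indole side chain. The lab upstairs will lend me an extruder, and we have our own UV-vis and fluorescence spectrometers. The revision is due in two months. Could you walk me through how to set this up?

I'd measure affinity by titrating vesicles into each peptoid and following its indole fluorescence, then use binding measured at the leakage dose to convert calcein leakage into surface coverage. Allow two weeks for supplies and practice, and four for measurements.

Order POPC, POPG, calcein, Sephadex G-50, Triton X-100 and 100 nm polycarbonate membranes. Use 3:1 POPC/POPG as your bacterial model and POPC as the mammalian comparison, in 10 mM HEPES, 150 mM NaCl, pH 7.4.

- Dry 10 mg of lipid from chloroform, leave under vacuum for two hours, and hydrate in 1 mL buffer. Freeze and thaw five times, extrude 21 times, and measure lipid concentration by phosphate assay. Refrigerate and use within a week.
- Quantify the peptoids at 280 nm, using about 5,500 per molar per centimetre. Titrate 2 to 5 µM peptoid with 0 to 1 mM lipid in quartz, exciting at 280 nm and scanning 300 to 420 nm. Subtract vesicle blanks, and correct for dilution and scattering losses with a parallel tryptophan titration.
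- Fit the intensity change near 330 nm to an amplitude times L/(Kd + L), where L is lipid concentration. That ratio is the fraction bound, and Kd is your apparent affinity.
- For leakage, hydrate another film in 70 mM calcein, extrude, and remove free dye on Sephadex. Calcein needs NaOH to dissolve, so bring it to pH 7.4 and match your buffer's osmolarity.
- Add 0.1 to 50 µM peptoid to 50 µM lipid, remeasured after the column. Read at 30 minutes (excitation 490 nm, emission 515 nm), taking buffer as zero and 0.1% Triton as complete release.

Affinity can vary with concentration, so record a spectrum at the dose giving 50% leakage, after 30 minutes with 50 µM dye-free lipid. Fit two log-normal bands, one blue-shifted and one fixed to the peptoid's position and width in buffer. The fixed band's amplitude, relative to the same dose in buffer, is the fraction free, and the rest is bound.

Multiply that dose by the fraction bound, then divide by the lipid concentration. Report this as bound peptoids per lipid, from three vesicle preparations.

The two-band fit needs no plateau, but if the spectrum barely shifts, repeat leakage at five lipid concentrations. Plotting the 50% dose against lipid gives coverage as the slope, and Kd as intercept divided by slope. Label both as apparent, since leakage involves steps beyond binding and may overstate affinity.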